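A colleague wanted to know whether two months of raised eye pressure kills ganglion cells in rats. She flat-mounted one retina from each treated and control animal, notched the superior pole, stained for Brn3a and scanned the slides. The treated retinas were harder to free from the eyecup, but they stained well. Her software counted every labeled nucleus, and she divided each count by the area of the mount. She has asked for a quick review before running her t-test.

Ganglion cells are several times sparser at the rim of a rat retina than centrally, and the rim is what dissection removes. If the treated retinas left more behind, their densities are inflated, which could hide real cell death despite perfect counting. Totals would err the other way, since discarded tissue takes cells with it.

I recommend measuring identical anatomy in every animal. Outline the tissue and express each pixel as distance from the optic disc and angle from the notch. Close the relief cuts by sorting pixels into thin rings, ordering them by angle, dropping the gaps and laying each ring out as a centered row. Counts travel with their pixels, while holes and folds stay as missing data. Align all masks from both groups at the disc and keep their intersection. Divide each retina's count there by that area, and test those values.

Please also report mount areas and the original densities. A group difference that changes after restriction suggests unequal coverage. The conclusion will not extend to the excluded rim.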